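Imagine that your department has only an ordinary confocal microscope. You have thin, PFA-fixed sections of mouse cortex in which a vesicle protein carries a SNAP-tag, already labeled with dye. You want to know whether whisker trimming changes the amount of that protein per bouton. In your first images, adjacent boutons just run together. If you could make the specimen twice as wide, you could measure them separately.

Most people would embed it, choose hot SDS as kinder than protease, and restrain the swelling with PBS. But ask what holds the dye in place. It is bonded to a protein, and if denaturation frees that protein, your measurement washes away with it. We don't know how much would go, and for a doubling there is no need to gamble.

So leave the tissue unsoftened. Anchor for an hour in just 0.033 mg/ml acryloyl-X. Cast a gel with plenty of acrylamide, 2.7 molar, little acrylate, 0.2 molar, and 0.2 mg/ml bis-acrylamide. Then give it three changes of pure water, an hour apiece. Won't it balloon or split? In this formulation, intact brain settles at around twice its width and stays whole. Adding salt just gives away resolution.

Experience does differ among laboratories, and other formulations can crack in water. Spend one section finding out. Measure its growth, look for damage, and add up the fluorescence above background in the same region before and after.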